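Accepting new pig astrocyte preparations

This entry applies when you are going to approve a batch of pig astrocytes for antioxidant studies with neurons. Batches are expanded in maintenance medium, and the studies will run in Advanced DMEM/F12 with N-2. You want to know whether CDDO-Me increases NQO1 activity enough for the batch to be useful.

A pass in maintenance medium could approve cultures that won't respond during the study. Advanced DMEM/F12 neuronal medium raises basal NQO1 in primary human astrocytes, so check pig cells too.

1. Test astrocytes alone in maintenance, study and Neurobasal/B-27 media, to isolate the medium's effect.
2. Compare dicoumarol-subtracted activities after 30 hours with 10 nM CDDO-Me or 0.1% DMSO, because ratios hide baselines.
3. If the study medium loses induction, try Neurobasal/B-27 before removing supplements, since no responsible ingredient is known.
4. Confirm differentiation and induction in co-culture, where the studies will run, and then approve the batch.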